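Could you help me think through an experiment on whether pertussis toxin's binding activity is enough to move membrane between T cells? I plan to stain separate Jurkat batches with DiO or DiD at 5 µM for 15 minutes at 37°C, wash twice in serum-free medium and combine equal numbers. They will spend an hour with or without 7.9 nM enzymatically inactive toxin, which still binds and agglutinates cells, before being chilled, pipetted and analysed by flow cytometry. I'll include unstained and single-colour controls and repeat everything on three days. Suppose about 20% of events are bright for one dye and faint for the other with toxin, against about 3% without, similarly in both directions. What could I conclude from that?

My first thought is that an agglutinating protein could make two cells pass through the laser as one event. But a DiO cell stuck to a DiD cell carries a full load of each dye and should be bright in both channels. Your events are bright for one and faint for the other, which fits a cell that has acquired a little foreign material. For doublets to explain the 20%, each batch would need a large, poorly stained fraction, which your single-colour controls would reveal. I would still gate on pulse shape, but I don't think aggregates explain this pattern.

Could the dye move without membrane? Two washes may leave some dye particles, but DiO and DiD are very insoluble in water and exchange slowly once embedded. Carryover and spontaneous exchange are also present without toxin, where the total is only 3%. The toxin would have to increase that route roughly sevenfold, and its affinity for glycans gives it a much more direct way to capture membrane than free dye. Spectral spillover is similarly unconvincing, given the well-separated dyes and your controls.

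I also wonder what being transferred means physically. The faint signal could come from vesicles or patches attached to the recipient's surface, including some pulled off as pipetting separates cells. That is still membrane from another cell, but flow cytometry cannot tell whether it has fused with the recipient.

I would conclude that the inactive toxin promotes transfer of small amounts of labelled membrane between Jurkat cells in both directions, raising the detectable recipients by about 17 percentage points. Its binding activity is therefore sufficient under these conditions, without ADP-ribosylation. Claims about bilayer incorporation, a requirement for cell contact or protein transfer would need imaging or further experiments.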